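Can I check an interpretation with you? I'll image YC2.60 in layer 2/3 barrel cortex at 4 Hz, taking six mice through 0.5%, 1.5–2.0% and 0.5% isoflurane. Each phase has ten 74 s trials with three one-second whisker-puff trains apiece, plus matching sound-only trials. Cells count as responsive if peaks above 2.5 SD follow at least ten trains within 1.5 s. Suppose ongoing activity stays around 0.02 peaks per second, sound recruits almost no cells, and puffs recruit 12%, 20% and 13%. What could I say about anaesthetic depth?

At 0.02 peaks per second, a spontaneous peak has about a 3% chance of landing in each 1.5 s window. Across 30 trains, that gives roughly one chance hit per cell, far short of the ten required, so coincidence cannot explain the rise. The sound-only trials exclude the noise of the puff, and the return to 13% argues against drift or cumulative stimulation.

Provided the pattern is consistent across the six mice, you can say that deepening isoflurane from 0.5% to 1.5–2.0% reversibly increases the fraction of layer 2/3 cells with detectable, repeated whisker responses, from about 12% to 20%.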